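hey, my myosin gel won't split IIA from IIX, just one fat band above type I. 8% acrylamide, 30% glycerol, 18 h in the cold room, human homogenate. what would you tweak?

I'd load less first. Human IIA and IIX run so close together that they easily merge into one fat band. Run a twofold dilution series from your current load down to 1/16, aiming for roughly 50 to 200 ng total protein per lane for silver, or 0.5 to 1 µg for Coomassie. Include a sample known to contain IIX, because some people, especially trained ones, have almost none. Vastus lateralis from a sedentary donor is a good bet. You should see IIX on top, IIA just below and type I lowest. If the control splits and yours stays single at every load, your sample probably just has little IIX.

If the bands are still fuzzy at low load, add fresh 2-mercaptoethanol to the upper buffer at about 10 mM (70 µl per 100 ml), since myosin reoxidises during long runs. It's easy enough that I'd include it on the same gel. A good upper buffer is 100 mM Tris, 150 mM glycine and 0.1% SDS, with the lower at half strength and neither pH adjusted.

If they're sharp but crowded, they need to travel further. Cold glycerol gels run slowly, so 18 h may be short. On a minigel, try about 140 V for 22 to 24 h in the cold room, and let the dye run off. Check that your acrylamide to bis ratio is 50:1, too, because the usual 29:1 or 37.5:1 stocks make a tighter gel. Mix the glycerol in thoroughly before pouring, or the bands will be wavy.

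If that still doesn't do it, drop to 6 or 7% acrylamide with about 35% glycerol, ideally on 16 cm plates, and recheck the run time because myosin will move faster. Failing that, blot duplicate lanes with SC-71 for IIA and 6H1 for IIX. SC-71 can cross-react with human IIX, so rely on 6H1 to tell you whether it's there.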